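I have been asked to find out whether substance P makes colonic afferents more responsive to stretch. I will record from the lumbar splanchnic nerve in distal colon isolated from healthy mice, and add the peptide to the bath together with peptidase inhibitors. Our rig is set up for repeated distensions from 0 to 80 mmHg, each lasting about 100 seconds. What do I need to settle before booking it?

My first thought is whether these ramps can show anything about substance P. In unsensitised mouse colon, the firing they evoke is not detectably reduced by the NK1 antagonist aprepitant, whereas the response to slow filling to 120 mmHg falls by about a third. The likely explanation is that a short ramp finishes before much peptide has been released. If I were testing a blocker against distension alone, I would need the slow ramp.

But I am putting the peptide in the bath myself. Its arrival at the receptors does not depend on distension releasing it, and the peptidase inhibitors will limit its breakdown. The ramp only has to report mechanical sensitivity, and brief ramps do detect the rise in firing that added substance P produces.

My steps will be these:

1. I will cannulate the colon, set up the nerve recording and suppress contractions with atropine and nifedipine, each at 10 µM.
2. I will repeat our normal ramp at regular intervals until the responses are stable, and take the last one before treatment as the reference.
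3. I will give some preparations substance P with the peptidase inhibitors. Separate controls will receive vehicle with the same inhibitors, so that the peptide is the only difference.
4. I will continue the ramps on an identical schedule in both groups, so that any drift with time is represented in the controls.
5. I will subtract the baseline firing just before each ramp and express the response as a percentage of that preparation's reference peak.
6. I will compare the pressure-response curves of the peptide and control groups at matching times.

The question is whether supplied peptide increases the response, and our existing protocol answers it. I will book the rig and keep the 100-second ramps.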